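When two candidates need one place, admitting the stronger can make the weaker disappear. In peptide identification, each mass spectrum is awarded to its best-scoring database sequence. Include doubtful predicted sequences, and wrong variants of equal mass take spectra from true peptides. The true peptides go unreported, although nothing has happened to the sample.

**Exercise.**

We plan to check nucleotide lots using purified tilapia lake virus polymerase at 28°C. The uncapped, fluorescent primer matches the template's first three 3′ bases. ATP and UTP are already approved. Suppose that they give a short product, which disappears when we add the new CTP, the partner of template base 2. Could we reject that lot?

**Solution.** The test introduces something that may want a place already in use, so a good ingredient could suppress the signal merely by winning that place. Here the contested place is the +1, or incoming nucleotide, site, where this enzyme holds base 2. Base 3 is tucked away, so the primer seats poorly, and CTP probably displaces it as a false sequence displaces a true one. We could discard perfectly good CTP.

Pairing beyond +1 can give weak extension in a partial mix and none with the matching nucleotide, without any unprimed RNA appearing. Choose the overlap by template position, however unstable it looks. Use two matches, ending opposite base 2, and compare the new lot with trusted CTP. Both should lengthen the product if the lot is sound.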